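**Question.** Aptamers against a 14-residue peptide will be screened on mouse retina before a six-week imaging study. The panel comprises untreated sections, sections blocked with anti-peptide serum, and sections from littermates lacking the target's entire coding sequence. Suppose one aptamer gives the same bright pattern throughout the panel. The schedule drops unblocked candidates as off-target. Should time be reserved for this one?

**Model answer.** A failed block is often ambiguous, because two reagents can share a molecule without sharing a site. Antibodies may gather on one part of a short peptide and leave another for the aptamer, so staining that resists antiserum can still be genuine.

That explanation needs the target to be present. This aptamer stains just as brightly, and in the same pattern, in animals that cannot make the protein. They have no uncovered target epitope to offer, so the signal must come from something else. Knockout tissue is a stronger test than blocking, and here it supports the usual reading. Drop the candidate and give the imaging time to the others.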